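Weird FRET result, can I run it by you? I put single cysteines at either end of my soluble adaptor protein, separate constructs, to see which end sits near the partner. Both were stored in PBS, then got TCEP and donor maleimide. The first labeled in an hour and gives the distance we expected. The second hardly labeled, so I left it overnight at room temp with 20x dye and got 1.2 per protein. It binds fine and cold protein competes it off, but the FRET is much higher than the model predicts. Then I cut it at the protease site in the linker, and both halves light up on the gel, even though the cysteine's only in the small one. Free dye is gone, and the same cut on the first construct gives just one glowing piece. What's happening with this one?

You've most likely labeled lysines or the N-terminal amine. Maleimides react with amines given a large excess and a night at room temperature, and both the ratio above one and the glowing large fragment point that way. Donors scattered closer to the acceptor would raise the FRET while leaving binding and competition intact, so don't take a distance from this batch. If the large fragment has native cysteines, those could have labeled too.

The underlying problem is why the intended cysteine was so slow. My first guess is that it formed a disulfide dimer in PBS, which varies from site to site and can sometimes survive TCEP. Otherwise, it may be partly buried. Run the unlabeled stock on a nonreducing gel untreated, after TCEP, and after 10 mM DTT for 30 minutes, looking for dimer. Then desalt the DTT sample and do Ellman's assay with and without denaturant.

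If DTT gives all monomer and restores the thiol, treat the batch the same way, or longer if dimer remains. Desalt thoroughly into degassed buffer at pH 7.0 with 1 mM EDTA, and immediately label with fivefold dye for one to two hours before quenching. If the thiol appears only in denaturant, move the cysteine a few residues or add a short flexible extension. If it never appears, check the sequence and intact mass for truncation or irreversible oxidation, and make a fresh prep.

Label the parent without the added cysteine alongside. Trust the FRET once that stays dark, only the small fragment glows, and tryptic peptide mapping by mass spectrometry puts the dye on the cysteine alone.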